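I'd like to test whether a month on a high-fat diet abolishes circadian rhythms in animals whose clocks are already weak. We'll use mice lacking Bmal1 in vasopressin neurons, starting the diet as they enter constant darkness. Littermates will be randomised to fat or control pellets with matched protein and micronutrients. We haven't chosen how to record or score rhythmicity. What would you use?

Nutrient deficiency is the usual objection to diet experiments, but your matched pellets cover it. I'd think harder about asking a yes-or-no question of a rhythm that starts close to the threshold. There, the verdict can turn on which output you watch and when you watch it.

If you chose wheels, both diet groups might be arrhythmic by the end, hiding any harm from fat. A before-and-after comparison would mislead in the other direction, blaming the diet for a decline that would have happened anyway.

With no dietary challenge, these mutants generally retain a weak home-cage rhythm, while most can lose rhythmic wheel running after 10–20 days in darkness. Wheels therefore can't be trusted to give you a stronger baseline. The reason isn't known, and not every lab sees this, so check it in your control-diet animals.

Make infrared motion or body temperature the primary readout, and record for about four weeks. If you also want running data, add separate wheel groups on both diets, with the same sensors. Score every mouse by chi-square periodogram over days 1–10 and 19–28, confirming that mice with intact clocks pass in both. Then compare the fraction rhythmic between diets within the same assay and window.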